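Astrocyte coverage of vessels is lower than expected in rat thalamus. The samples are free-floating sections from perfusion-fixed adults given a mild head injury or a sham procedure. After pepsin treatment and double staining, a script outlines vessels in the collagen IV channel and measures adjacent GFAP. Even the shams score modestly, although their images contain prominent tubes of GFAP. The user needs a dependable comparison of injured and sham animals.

**Likely cause.** The script may be skipping those tubes. Vessel segments with the heaviest GFAP wrapping often stain poorly for collagen IV in this preparation, whether or not the rat was injured. Excluding them pulls the average down. Poor antibody access is one untested explanation, and the gaps do not demonstrate absent basement membrane.

**Quick check.** Overlay the mask on GFAP and look for sleeves that continue where the mask stops. Lower thresholds and gap closing cannot restore long unstained stretches.

**Remedy.**

1. Mark the vessels by an independent means, such as a cold-perfused fluorescent dextran–acrylamide cast in new animals.
2. Verify that the marker persists through processing and inside the sleeves, and that GFAP matches conventionally fixed controls. In mice, tomato lectin can leave over a third of vessel area unmarked, while fluorescent gelatin perfusion can diminish GFAP-positive area.
3. Generate the surface from that marker alone. Never add GFAP tubes to the mask, because this selects vessels for being covered.
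4. Using pilot animals from both groups, score the collagen-negative fraction in GFAP-rich and GFAP-poor segments of similar diameter and depth.
5. Derive a contact distance from the measured gap between the marker and clearly apposed processes, then lock it.
6. Report each animal's coverage as 100 × area within that distance of GFAP / whole vessel surface area.
7. Run the calculation again on collagen-positive segments to estimate the bias, which need not cancel between groups.

**If relabeling is impossible.** Describe the pattern qualitatively or explicitly limit the numbers to collagen-positive segments. Note the gaps in figure legends.

**Confidence.** The staining pattern has not been established across antibodies or retrieval methods, and the advice on labels comes from limited mouse evidence. Steps 2 and 4 test both in your material.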